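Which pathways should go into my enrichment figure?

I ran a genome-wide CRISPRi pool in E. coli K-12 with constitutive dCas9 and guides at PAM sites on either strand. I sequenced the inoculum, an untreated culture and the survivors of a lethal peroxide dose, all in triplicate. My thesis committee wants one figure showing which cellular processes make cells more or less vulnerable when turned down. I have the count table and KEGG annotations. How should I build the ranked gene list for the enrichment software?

Build two lists, one for each strand, or your figure could miss translation altogether.

Guides pairing with the coding strand repress strongly. With dCas9 always on, those against ribosomal genes mostly disappear before peroxide is added. Template-strand guides repress mildly, so their carriers persist, and ribosomal genes are so dosage-sensitive that mild repression still has a phenotype. These guides are your partial loss-of-function alleles.

1. Annotate each guide's strand, and never average across the classes.
2. Take non-targeting or neutral intergenic guides as the null. Template-strand guides would contaminate it with real effects.
3. From frequencies, calculate baseline fitness as log2(untreated/inoculum) and response as log2(peroxide/untreated).
4. Set a count cutoff where replicates stop agreeing. Score genes from coding-strand guides wherever at least two pass in the untreated sample.
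5. Score essential genes that lost those guides from their template-strand guides, and label them accordingly.
6. Calculate Z = (gene mean − null mean)/null standard deviation. Compare each gene's guides with the null by Mann-Whitney test, correcting for multiple testing.
7. Run enrichment on each list separately, and plot all template-strand guides by functional class. Most are inactive, so an overall histogram can hide the ribosomal ones.

Expect translation to shift toward survival as a class, probably through slower metabolism or persistence. Cell wall and replication knockdowns often go the other way. Direct evidence comes from antibiotics in one species, so treat this as a prediction for peroxide and measure the shift. Mark flat template-strand results as inconclusive, since repression may be too weak.

Before captioning anything as protective, look for a modest baseline cost, which supports real knockdown. Slow growers can also look enriched just because the untreated pool doubled more, so confirm with absolute colony counts. Use inducible knockdowns tuned to about 50–90% of control fitness without stress, preferably in genes that end their operons.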